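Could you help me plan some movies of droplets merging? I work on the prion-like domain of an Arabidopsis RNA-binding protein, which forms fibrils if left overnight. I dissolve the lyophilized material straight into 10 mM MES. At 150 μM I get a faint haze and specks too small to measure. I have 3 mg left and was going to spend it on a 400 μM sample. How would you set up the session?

Save the powder and go down in concentration. A sticky domain dissolved directly into buffer can stall as tiny, nonfusing droplets when concentrated. These may scatter little light, so your faint haze does not show that you are near saturation.

1. Dilute some 150 μM sample twofold with the same buffer and watch for several minutes. Larger droplets or increased cloudiness suggest that you overshot.
2. Prepare small, fresh samples at 5, 10, 20, 40, 80 and 160 μM, extending downward if the lowest contains droplets. Keep the steps twofold, because the fusion window can be narrow.
3. Match their final pH, since more powder brings more residual purification acid.
4. Image them at the same age. Choose the concentration with sizable droplets and the highest fraction of contacts that merge, however cloudy the others look.
5. Follow thioflavin T fluorescence in parallel and film before it rises.

Evidence for this behavior is limited and may not carry over to your plant protein. If your series shows steadily larger droplets that keep merging, going higher is reasonable.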